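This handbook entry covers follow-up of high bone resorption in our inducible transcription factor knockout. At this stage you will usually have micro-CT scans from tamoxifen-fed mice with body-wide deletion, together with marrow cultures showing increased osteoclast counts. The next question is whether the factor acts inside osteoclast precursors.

1. Do not cite those cultures as evidence of autonomy, because conditioning inside the mutant mouse could explain the entire increase.
2. Isolate macrophages from undosed floxed CreERt2 and Cre-negative littermates, so that neither has that history.
3. Give each vehicle or 300 nM 4-hydroxytamoxifen for 72 hours. Verify deletion before adding RANKL, since incomplete loss can hide effects.
4. Subtract the Cre-negative treatment effect from the Cre-positive one to remove drug effects. A reproduced increase supports autonomy, while its clear absence favours action in other cells.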